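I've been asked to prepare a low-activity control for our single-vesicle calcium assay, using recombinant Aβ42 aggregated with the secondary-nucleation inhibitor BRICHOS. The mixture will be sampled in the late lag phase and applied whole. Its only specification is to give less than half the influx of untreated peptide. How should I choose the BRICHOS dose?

This involves comparing a signal with and without one blocker, which makes me pause. A blocker with a second action that also lowers the signal gives a difference too large to belong to its nominal target alone. BRICHOS has one: it neutralises strong, mainly primary oligomers, while only partly reducing the weak secondary ones. Anyone assigning origins would need timing, seeding and an unrelated inhibitor.

But that error requires crediting the loss to a pathway, and my specification concerns only how much activity remains. Neutralisation may well supply much of the drop. It counts just as much as prevented formation, and will operate equally in my titration and in the finished control.

I'll run an ordinary titration at 0, 0.1, 0.3 and 1 equivalent, measure total influx, and take the lowest dose that reliably meets the specification.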